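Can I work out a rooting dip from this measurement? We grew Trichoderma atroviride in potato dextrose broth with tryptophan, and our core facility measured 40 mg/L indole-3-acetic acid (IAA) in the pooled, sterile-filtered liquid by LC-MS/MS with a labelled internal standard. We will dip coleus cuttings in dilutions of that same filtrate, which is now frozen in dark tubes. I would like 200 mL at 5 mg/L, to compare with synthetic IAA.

Yes, an ordinary dilution is all you need.

A broth measurement becomes misleading when it is used to claim that a living fungus makes IAA somewhere else, such as on dilute plant agar. Production there can be undetectable even with tryptophan, and that claim calls for cultures in both media. Your cuttings will receive the very liquid that was measured, with the fungus removed, so nothing depends on further production. The facility's method also identifies IAA specifically.

1. Calculate the stock volume as target concentration multiplied by final volume, divided by stock concentration. Here that is 5 × 200 / 40 = 25 mL.
2. Thaw enough filtrate on the day of use, mix it well, and make 25 mL up to 200 mL with sterile water. Wrap the bottle in foil, because IAA degrades in light.
3. Prepare synthetic IAA at 5 mg/L and a water control. Add a control of uninoculated broth, with its tryptophan, at the same eightfold dilution. Match the pH across treatments, along with any solvent used to dissolve the synthetic IAA.
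4. Assign similar cuttings to treatments at random, spreading those from each mother plant across all groups. Keep dipping depth and duration constant, and intermix the pots on the bench.
5. On a day chosen in advance, record the proportion rooted and the number and length of roots, preferably without knowing the treatment. Report the differences with confidence intervals, allowing for mother plant.

You can describe the treatment as filtrate diluted to 5 mg/L IAA. It contains other fungal products too, so any difference from the synthetic dip may reflect those. Have each new batch measured before you use it, since yields vary, but the number you have is the right one for this batch.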